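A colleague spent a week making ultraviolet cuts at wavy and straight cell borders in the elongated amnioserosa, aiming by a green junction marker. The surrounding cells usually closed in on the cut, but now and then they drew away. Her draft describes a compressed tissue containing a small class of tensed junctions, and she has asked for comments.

Mixed movements like these can arise when some shots also strike a nucleus. Amnioserosa cells overlap, their nuclei often sit under borders, and nuclear hits correlate with outward movement. Her marker cannot show such damage, so the draft should call those cases unexplained and possibly artefactual. She should repeat with histone-RFP added, taking stacks before and after deliberately cutting over and away from nuclei. Someone unaware of the movement should score the hits, which she can then tabulate against direction. Tensed junctions become a candidate explanation only if cuts that spare nuclei still open outward.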